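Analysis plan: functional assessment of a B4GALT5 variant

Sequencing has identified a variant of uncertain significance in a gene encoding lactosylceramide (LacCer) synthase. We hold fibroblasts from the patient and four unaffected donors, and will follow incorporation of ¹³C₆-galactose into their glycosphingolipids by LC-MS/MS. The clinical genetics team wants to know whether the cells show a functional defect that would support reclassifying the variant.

A deficit is interpretable only if controls label well. All lines will therefore receive 2.5 mM tracer in regular DMEM containing 25 mM glucose, without starvation. Although lowering glucose might seem to favor the tracer, both partial and complete withdrawal reportedly depress labeling substantially, which could obscure a patient's defect. Support for this is qualitative. Any proposed reduction will first require a 24-hour check at 0, 5 and 25 mM with fixed tracer, assessing labeled amount and fraction.

The endpoint will be summed labeled LacCer, GM3 and Gb3 per milligram of protein at 8, 24 and 36 hours, corrected with internal standards. The sum captures LacCer already converted onward. We will count M+6 and M+12 for each lipid, plus M+18 for Gb3. Epimerization also labels the glucose residue, so M+6 alone would miss over two thirds of labeled LacCer and GM3.

Controls must show rising incorporation and predominantly M+12 in those two lipids. Patient values consistently below every control will be reported as reduced relative incorporation and checked with a one- to two-hour ³H-sphingosine pulse.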